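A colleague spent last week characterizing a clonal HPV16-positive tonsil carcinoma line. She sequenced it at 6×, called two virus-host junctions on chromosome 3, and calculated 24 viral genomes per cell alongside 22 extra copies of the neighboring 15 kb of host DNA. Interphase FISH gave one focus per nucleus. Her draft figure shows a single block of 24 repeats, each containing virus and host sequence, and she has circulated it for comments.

At 6× coverage, a junction present once per cell can easily go uncalled. Her two junctions are repeated with every unit, which makes them conspicuous. A virus-only tandem array would have just two unamplified ends, however long it was. Nearby arrays can also merge into one focus, and depth estimates are too loose for 24 versus 22 to settle the matter.

The most useful addition is a Southern blot of the same passage, digested with an enzyme that cuts HPV16 once and probed for virus. Her model predicts junction bands of specific sizes, whereas head-to-tail copies yield 7.9 kb. Episomes do too, so she needs a noncutting digest alongside. Multiplying 24 by the junction bands' share of the signal approximates the number belonging in her drawing.

She should then hybridize counterstained, combed DNA with viral and flanking probes in two colors, classify roughly a hundred viral fibers whether or not they carry flank, and compare the highest alternating counts with the blot. Meanwhile, her legend should say that an alternating array is supported and additional virus-only arrays remain possible.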